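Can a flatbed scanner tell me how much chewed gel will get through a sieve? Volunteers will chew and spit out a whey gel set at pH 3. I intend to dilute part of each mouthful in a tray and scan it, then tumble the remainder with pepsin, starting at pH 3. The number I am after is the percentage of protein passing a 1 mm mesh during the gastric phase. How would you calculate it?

I would calculate it from filtrate nitrogen, then see whether the scans agree. Scanning a diluted mouthful describes it before digestion, and that sort of picture can promise too much. For minced 15% whey isolate gel set at pH 3, tumbling leaves about a fifth of the nitrogen on a 1.5 mm mesh at 30 to 90 minutes, although the mince looks mostly small enough. A pH 5 mince with a similar average goes straight through. Clumping is one possible reason. Chewed samples and a 1 mm mesh are open questions, so don't borrow that fifth as a correction.

Sieve duplicate digests, making sure to include early times. Rinse each with the same small quantity of water and weigh aliquots promptly. Take total filtrate nitrogen, deduct a blank for enzyme and fluids, including saliva, and divide by the nitrogen in the fresh gel that the portion contained. Multiply by 100.

If the scans match, they are enough for those conditions and times. If they don't, quote the sieve percentage and describe your digestion method beside it.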